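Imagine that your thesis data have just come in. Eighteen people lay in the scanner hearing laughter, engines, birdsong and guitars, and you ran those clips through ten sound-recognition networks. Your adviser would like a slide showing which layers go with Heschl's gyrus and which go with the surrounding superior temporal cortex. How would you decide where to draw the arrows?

Most of you would pick the best-predicting layer and bootstrap the listeners. You might get a wonderfully narrow interval. But every resample uses the same definition of a match, so that definition never gets tested.

Picture a layer containing everything the region cares about, plus plenty it doesn't. Ridge regression turns down the extras and scores it highly. Representational similarity analysis asks whether the same sound pairs are far apart in layer and region, with no reweighting, so the extras hurt. Neither is known to be the right judge.

So run both, with held-out sounds, on networks that beat a filterbank baseline. Express each winner as a depth from zero to one. Now calculate three correlations across network-region pairs: regression between halves of your listeners, similarity analysis between those halves, and one metric against the other. If the first two are low, you have noise. If they're high and the third is much lower, your arrows depend on your metric.

Draw an unqualified arrow only where both agree. Your slide may end up saying just that surrounding cortex maps deeper, and even that doesn't demonstrate shared computation.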